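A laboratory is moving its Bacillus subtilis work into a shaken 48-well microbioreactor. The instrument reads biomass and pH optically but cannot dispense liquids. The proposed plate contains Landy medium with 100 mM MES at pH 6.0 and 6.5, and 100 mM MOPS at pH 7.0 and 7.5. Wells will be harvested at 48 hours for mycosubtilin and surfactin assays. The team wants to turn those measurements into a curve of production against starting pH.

The buffer changes halfway along the pH axis. Model each titer as T = P(pH, t) × B, where P is the underlying titer at time t and B is the buffer's effect. Then:

T(6.5)/T(7.0) = [P(6.5, t)/P(7.0, t)] × [B(MES)/B(MOPS)].

Because 100 mM MES can lower mycosubtilin roughly sixfold, the second factor can reverse the ranking. One shared buffer cancels it, but a blend could suppress every well. Therefore, use 100 mM MOPS alone, with unbuffered controls.

The cost follows from buffer capacity, 2.303 × C × f × (1 − f), where C is concentration and f = 1/(1 + 10^(7.2 − pH)). This gives 32 mM per pH unit at 6.5 but only 13 at 6.0, so inspect the recorded pH curves.

Time does not cancel, since surfactin can rise late while mycosubtilin declines. Harvest replicate wells every 12 hours for at least 72 hours, and choose pH and time together.

Evidence for suppression is narrow, so check your strain with both buffers at pH 6.5.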